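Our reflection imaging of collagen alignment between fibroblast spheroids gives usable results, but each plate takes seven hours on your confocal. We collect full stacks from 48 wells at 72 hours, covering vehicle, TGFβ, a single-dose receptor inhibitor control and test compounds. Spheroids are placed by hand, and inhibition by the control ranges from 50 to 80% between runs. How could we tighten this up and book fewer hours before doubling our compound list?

I would standardise spheroid spacing first, since it probably drives much of the variation and forces larger scans.

1. Position equally sized spheroids with a moulded template, record starting gaps and exclude pairs outside a preset range.
2. Image only the midpoint, using three to five planes. Subsample existing stacks first to confirm that alignment scores hold.
3. Keep collagen lot, pH and setting temperature constant.
4. Titrate the control inhibitor once against alignment, with and without TGFβ, since some, such as LY2109761, can themselves drive remodelling at high doses. Then use the lowest fully effective dose from single-use aliquots. Normalise to each plate's vehicle and TGFβ wells.
5. Locate pairs with a low-power overview and automate acquisition, aiming for under two hours per plate.

If bookings remain tight, fix at 72 hours and image off-peak. This also removes the seven-hour age difference across wells.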